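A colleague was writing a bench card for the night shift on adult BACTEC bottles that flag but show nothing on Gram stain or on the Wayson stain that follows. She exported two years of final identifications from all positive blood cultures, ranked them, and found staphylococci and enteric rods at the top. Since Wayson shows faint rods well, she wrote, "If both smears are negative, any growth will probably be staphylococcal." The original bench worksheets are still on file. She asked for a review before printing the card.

The card should not be printed yet, because its ranking describes bottles in which the organism was nearly always seen. Staphylococci are common but rarely escape two smears. Yeasts escape so much more often that they can lead the misses despite being uncommon overall. Expect Wayson to reveal most overlooked Gram-negative rods and about half of overlooked Gram-positive cocci, but only about a fifth of overlooked yeasts.

The ranking should be redone as follows.

1. Link each flagged culture to its first Gram reading, Wayson reading and identification, leaving out quality control samples. Use the worksheets, because a reported Gram result may have been revised after a positive Wayson.
2. For each organism group, count isolates seen on the first Gram (G), seen only after Wayson (W), and missed by both (M). Keep Candida albicans apart from other yeasts.
3. Calculate each group's rescue rate, W/(W+M), and double-miss rate, M/(G+W+M). Then divide its M by the total M. This last figure is the one that belongs on the card.
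4. If the card will serve a different patient population, multiply each group's prevalence there by its double-miss rate and rescale the products to sum to one.
5. Confirm that rescued, missed and no-growth cultures add up to all those with a negative first smear. Add earlier years if confidence intervals leave the order uncertain.

Meanwhile, the card could read, "Most bottles with two negative smears grow nothing. When one does grow, expect yeast about half the time, usually C. albicans. Negative smears do not exclude candidemia, so watch the subcultures."

That fraction rests on evidence from a single centre, and our own counts should replace it. If they also put yeasts first, acridine orange is worth evaluating, although it needs a fluorescence microscope.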